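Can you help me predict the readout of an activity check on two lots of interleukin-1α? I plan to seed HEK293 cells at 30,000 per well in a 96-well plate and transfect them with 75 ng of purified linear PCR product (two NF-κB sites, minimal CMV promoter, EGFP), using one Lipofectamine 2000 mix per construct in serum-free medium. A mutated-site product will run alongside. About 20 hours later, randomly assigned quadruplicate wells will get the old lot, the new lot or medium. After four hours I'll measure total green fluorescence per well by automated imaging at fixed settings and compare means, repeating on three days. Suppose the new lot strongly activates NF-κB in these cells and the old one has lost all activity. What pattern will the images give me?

The obvious expectation is that wells with the intact reporter and the new lot will be brighter, while the old lot will look like medium. HEK293 cells respond to IL-1, NF-κB enters the nucleus within about half an hour, and four hours is enough for new EGFP to be made and begin fluorescing. The medium wells will have some signal, because the minimal promoter leaks and stable EGFP has been accumulating since transfection. That background and the short stimulation should keep the increase moderate, perhaps a few-fold as a rough guess.

What could undo this is unequal DNA uptake, since you have no internal transfection standard and total fluorescence also depends on how many cells were transfected. To mislead you, though, uptake would have to favour one treatment consistently, or vary enough to bury the response. All three treatments for a construct draw on the same transfection mix, and you assign them at random after uptake has occurred. Differences between wells therefore add scatter without favouring either lot. That scatter is typically a few tens of percent or less, and averaging four wells roughly halves it, leaving it well below even a twofold response. Repeating on three days makes a chance result less likely still.

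The two constructs do come from separate mixes, so their absolute brightness may differ. Expressing each relative to its own medium wells on the same day takes care of that.

The expected pattern holds. With the intact reporter, the new lot will give clearly higher total fluorescence, with brighter cells and more of them visible above background, while the old lot will be indistinguishable from medium. With the mutated reporter, all three treatments will stay at about the same low level.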